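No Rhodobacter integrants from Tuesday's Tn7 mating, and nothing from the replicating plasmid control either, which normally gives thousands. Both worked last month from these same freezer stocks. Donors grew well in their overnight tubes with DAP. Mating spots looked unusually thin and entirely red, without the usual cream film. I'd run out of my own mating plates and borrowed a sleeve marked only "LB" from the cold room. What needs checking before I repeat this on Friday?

The borrowed plates almost certainly lacked DAP. Your donors lyse without it, which explains the missing cream film and both failed matings.

1. Pour fresh LB plates with 0.3 mM DAP, added once the agar has cooled to about 55°C.
2. Today, streak washed donor on a borrowed plate and a fresh one, and incubate overnight at 37°C. Growth only on yours confirms the plates were at fault. If neither grows, replace the DAP and retest.
3. Start the recipient now and the donors on Thursday, then wash off antibiotics before mixing and include the replicating control again.

If you can't pour in time, spread 125 µl of 60 mM DAP on a 25 ml antibiotic-free LB plate and let it soak in. The cream film should be back by Saturday.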